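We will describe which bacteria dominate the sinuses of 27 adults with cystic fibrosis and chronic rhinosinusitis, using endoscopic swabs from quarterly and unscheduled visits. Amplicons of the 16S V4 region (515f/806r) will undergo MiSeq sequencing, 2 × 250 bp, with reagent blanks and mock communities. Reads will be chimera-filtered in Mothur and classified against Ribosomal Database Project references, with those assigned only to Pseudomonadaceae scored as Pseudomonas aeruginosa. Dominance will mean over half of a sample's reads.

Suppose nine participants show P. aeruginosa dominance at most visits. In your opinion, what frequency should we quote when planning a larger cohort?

The readout responds to the share of amplified 16S copies carrying a Pseudomonadaceae-like V4 sequence. That short region does not reliably establish species, so another member of the family could be scored as P. aeruginosa. To alter the count, however, it would have to supply much of a participant's reads at most visits. In adults with cystic fibrosis, P. aeruginosa is by far the likeliest family member to do that. The scoring rule is reasonable for dominance, with reads resolved to Pseudomonas counted as well.

If P. aeruginosa were absent altogether, reagent pseudomonads could still appear in swabs containing few bacteria. They would usually come with other background organisms, follow processing batches and appear in the blanks. Repeated majorities in the same nine people would be very unlikely, and the planned controls address that possibility.

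Unscheduled visits could overrepresent exacerbations, when the community may differ. This would matter most if samples were pooled, since frequent attenders would carry extra weight. Counting each participant once removes that weighting, and established P. aeruginosa infection tends to persist between exacerbations. Restricting the analysis to quarterly visits might reclassify one or two borderline participants, a shift of about four to seven percentage points, well within the uncertainty of a cohort this size.

The frequency to quote is therefore 9 of 27, or about 33%, with a 95% Wilson interval of roughly 19% to 52%. It describes adults with cystic fibrosis and chronic rhinosinusitis whose sinus reads are dominated by presumptive P. aeruginosa at most visits. A similarly recruited and treated cohort of 100 should yield about 33 such participants. If the larger study depends on reaching a minimum number, about 20% is a sensible conservative recruitment assumption.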